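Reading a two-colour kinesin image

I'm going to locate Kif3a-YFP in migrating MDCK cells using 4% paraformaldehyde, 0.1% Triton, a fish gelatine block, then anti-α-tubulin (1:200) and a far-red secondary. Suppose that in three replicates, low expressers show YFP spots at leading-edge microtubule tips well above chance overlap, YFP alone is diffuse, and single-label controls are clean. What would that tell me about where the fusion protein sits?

Paraformaldehyde crosslinks proteins to their neighbours, holding them near where they were, and Triton then opens the membranes to antibodies. Here the antibodies label only tubulin. The Kif3a signal comes from YFP's own fluorescence, which is spectrally well separated from far-red.

Could the processing have created the tip spots? Staining would have to add signal to the YFP channel, and your clean single-label controls exclude that. Otherwise, fixation would have to gather dispersed protein selectively at leading-edge microtubule ends in all three replicates. Identically treated YFP stays diffuse, and imperfect fixation is much more likely to lose tip-bound proteins than to concentrate them there. Using low expressers also makes overexpression aggregates unlikely, while the comparison with chance overlap accounts for coincidence among crowded microtubules.

The result would therefore be good evidence that a pool of Kif3a-YFP sits at microtubule tips at the leading edge of migrating MDCK cells, within the resolution of light microscopy, and that the Kif3a portion directs it there.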